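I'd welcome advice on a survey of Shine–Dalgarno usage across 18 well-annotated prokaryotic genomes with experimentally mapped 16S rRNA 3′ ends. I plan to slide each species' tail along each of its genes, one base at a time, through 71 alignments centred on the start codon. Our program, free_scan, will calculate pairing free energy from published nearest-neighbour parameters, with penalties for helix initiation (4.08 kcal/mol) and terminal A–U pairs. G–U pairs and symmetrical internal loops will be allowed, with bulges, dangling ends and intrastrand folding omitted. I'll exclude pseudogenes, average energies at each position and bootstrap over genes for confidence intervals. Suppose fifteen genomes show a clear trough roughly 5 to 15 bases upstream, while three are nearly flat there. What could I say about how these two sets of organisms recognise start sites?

You could infer that the fifteen commonly use Shine–Dalgarno pairing to select start sites, while the other three rely mainly on other mechanisms.

The trough lies where pairing with the 16S tail positions the start codon in the ribosome. Omitting bulges and dangling ends shifts the energies somewhat, but Shine–Dalgarno helices are short and mostly contiguous, and the same model detects them in fifteen genomes. With mapped tails and reliable starts, the flat profiles are therefore credible.

Those three may use leaderless transcripts, unstructured initiation regions or, in bacteria, ribosomal protein S1. Your averages cannot distinguish these routes, and a small minority of their genes may still use Shine–Dalgarno sites.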